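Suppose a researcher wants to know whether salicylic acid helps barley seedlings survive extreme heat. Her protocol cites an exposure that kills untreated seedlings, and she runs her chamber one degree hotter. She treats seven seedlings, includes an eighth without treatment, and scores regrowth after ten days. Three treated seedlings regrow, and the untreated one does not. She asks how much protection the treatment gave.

Reporting three plants saved would wrongly treat untreated survival, s, as known to be zero.

If seedlings respond independently, n untreated plants all die with probability (1 − s)^n. Setting this to 0.05 gives the one-sided 95% upper limit, s = 1 − 0.05^(1/n). A source that tested one plant therefore allows s up to 0.95. An extra degree lowers s by an unknown amount, so survival near one half remains possible.

Now let the treatment be inert. The five deaths are then equally likely to fall on any of the eight plants, and they include the control with probability 5/8. This is the one-sided Fisher's exact p-value, so her result is inconclusive.

She must therefore estimate s with a randomized concurrent group. With m plants per group and mean survival p, the difference d has variance near 2p(1 − p)/m. For 80% power at two-sided 5% significance, d must span 2.8 standard errors. Solving and adding a continuity correction gives m ≈ 16p(1 − p)/d² + 2/d. Allowing for 50% control survival and 90% treated survival, she needs about 26 of each.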